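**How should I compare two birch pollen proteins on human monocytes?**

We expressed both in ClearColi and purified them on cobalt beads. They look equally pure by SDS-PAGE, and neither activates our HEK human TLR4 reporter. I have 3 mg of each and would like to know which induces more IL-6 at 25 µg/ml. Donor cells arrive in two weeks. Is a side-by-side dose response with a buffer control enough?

**Best answer**

That design could end up ranking the bacterial residue in your two tubes. ClearColi protein can be silent on TLR4 and still stimulate monocytic cells strongly, most likely through lipoproteins that engage TLR2. Longer column washes won't reliably fix this. Polymyxin B resin can reduce the activity substantially, so use it even though the strain is sold as endotoxin-free.

Start by dialyzing each protein into phosphate-buffered 150 mM NaCl at pH 7.4, then bring it to 1 mg/ml. Save a "before" tube. You need 200 µl of resin per milligram, so 400 µl would treat 2 mg. Give the resin two washes in endotoxin-free PBS, add the protein and leave it on a rotator for 8 hours at room temperature. Spin out the beads, sterile-filter, redo the protein assay and freeze in portions. This hasn't been established across many proteins, so check solubility and yield on a small scale first.

The other thing that really matters is your test cell. Get a fluorescent THP-1 NF-κB line with added TLR4, MD2 and CD14. The plain version may give a reassuringly small signal from contaminated protein even while its synthetic lipopeptide control looks excellent. Extra CD14 is probably what makes the difference.

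Use 50,000 cells in 100 µl per well, with dilution series of the before and after samples that bracket 25 µg/ml. Base those dilutions on the remeasured concentrations so that poor recovery cannot flatter the cleanup. Add wells for buffer, ultrapure LPS and synthetic lipopeptide, wait 24 hours, and gate on viable cells. Both proteins should read like buffer at your intended dose. If either stays high, try new resin or a mammalian host.

Finally, take an empty-vector culture through the entire process and include it on the monocyte plate. Primary cells may still respond to traces left behind.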